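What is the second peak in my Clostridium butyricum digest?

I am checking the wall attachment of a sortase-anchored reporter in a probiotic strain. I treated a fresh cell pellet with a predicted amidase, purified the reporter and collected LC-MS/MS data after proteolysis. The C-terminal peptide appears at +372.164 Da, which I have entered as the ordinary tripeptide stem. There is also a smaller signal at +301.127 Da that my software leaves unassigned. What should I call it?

The smaller signal fits Glu plus meso-diaminopimelate (mDAP), meaning stem positions 2–3 without any alanine. That should make you reopen the larger one. If L-Ala has been removed from some stems, your "tripeptide" could be positions 2–4, which has an identical formula but carries its alanine at the C-terminal end.

A predicted amidase does not guarantee stems starting at L-Ala. It may cut elsewhere, and your pellet supplied cellular hydrolases as well. Such shortening occurs when intact C. difficile is treated with CD27L, although that is thin grounds for assuming it in your strain.

Search again with position 1 optional, including on each stem of a dimer. Then inspect the +372.164 spectrum by hand. Departure of Glu (129.043 Da) with Ala still attached gives y ions at +243.122 Da and shows that Glu leads. Departure of 89.048 Da indicates C-terminal Ala. Your original assignment predicts losses of 71.037 and 200.080 Da instead. Discard any ion that the reporter's own residues could explain, and choose an order only when several remaining ions agree.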